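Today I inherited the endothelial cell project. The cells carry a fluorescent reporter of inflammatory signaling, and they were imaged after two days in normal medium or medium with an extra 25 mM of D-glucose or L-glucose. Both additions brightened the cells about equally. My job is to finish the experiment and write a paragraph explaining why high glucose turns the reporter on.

The natural first move is to subtract the L-glucose response and call the brightening osmotic. But L-glucose shares glucose's reactivity and can be active without being metabolized, so the cause is still open. I cannot assume either answer for these cells. I will rerun all three conditions alongside 25 mM sorbitol and estimate each glucose's difference from sorbitol, with confidence intervals. If all three solutes brighten the cells alike, osmolarity is likely. If sorbitol stays near baseline and both glucoses exceed it, I will favor glucose acting independently of its metabolism.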